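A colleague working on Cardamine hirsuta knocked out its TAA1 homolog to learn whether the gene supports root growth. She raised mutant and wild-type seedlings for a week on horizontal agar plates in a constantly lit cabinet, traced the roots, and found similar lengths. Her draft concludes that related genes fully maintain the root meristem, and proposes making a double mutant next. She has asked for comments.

The conclusion is premature, because the same experiment would overlook the corresponding Arabidopsis mutant. Roots of wei8 (taa1) are roughly normal in length on lit, horizontal plates. Grown vertically through three days of darkness and then four of light, they show badly impaired gravitropism and degenerating meristems, although the related genes are intact. On horizontal plates, that schedule has a much milder effect. Nobody yet knows why.

Before making another mutant, she should try those conditions. Each replicate plate should carry a surface-sown row of both Cardamine genotypes, plus Arabidopsis wild type and wei8. A reasonable start is MS with 1% sucrose and about 1% agar, three days at 4°C, and two hours of light, adjusted if Cardamine needs more to germinate. The essential part comes next. The plates must stand on edge at about 22°C for three dark days and stay on edge for four days of continuous light.

She should then photograph the roots where they lie, measure their lengths, and divide each base-to-tip vertical drop by the length. This vertical growth index is one for a root heading straight down and lower for a wandering root. Propidium iodide staining and confocal imaging will give meristem size and the share of tips that have degenerated.

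The Arabidopsis controls should be judged first. Unless wild type is straight and intact while wei8 wanders and degenerates, a negative result is uninformative, and she should compare orientations and light schedules to find the best separation. The evidence comes mainly from images of one Arabidopsis mutant, so Cardamine may need its own comparison.

If her mutant degenerates, she need not assume a second mutation. She should confirm auxin shortage by rescue or by measuring auxin in identically grown roots. Her original plates can serve as the mild baseline, with orientation and light history stated for both experiments.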